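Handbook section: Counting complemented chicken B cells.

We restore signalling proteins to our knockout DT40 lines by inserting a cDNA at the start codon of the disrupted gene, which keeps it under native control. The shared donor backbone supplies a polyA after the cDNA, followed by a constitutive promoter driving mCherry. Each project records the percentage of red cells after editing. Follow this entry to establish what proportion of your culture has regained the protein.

1. Replace the backbone's insert with cDNA lacking its stop codon, P2A, mCherry, WPRE and polyA. Omit the internal promoter, because it can leave red cells with essentially no restored protein, despite the intervening polyA. P2A ties both products to one transcript.
2. Pilot in knockout cells, because residual protein hides failure.
3. Stain for the protein alongside wild-type, unedited and donor-only controls. The risk is documented narrowly and varies by locus, so check yours.
4. Divide the background-corrected protein-positive fraction by the red fraction. Count by colour only if this is near one.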